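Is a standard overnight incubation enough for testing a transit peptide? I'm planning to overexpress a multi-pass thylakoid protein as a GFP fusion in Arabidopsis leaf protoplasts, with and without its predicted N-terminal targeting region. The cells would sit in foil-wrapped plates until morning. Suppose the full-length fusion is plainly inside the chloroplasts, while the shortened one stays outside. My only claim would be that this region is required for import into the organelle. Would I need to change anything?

Your usual incubation is fine for that claim.

Darkness becomes a problem when you want to say where inside the chloroplast a protein like this ends up. Overexpressed Arabidopsis SCY1-GFP, for example, is imported in the dark but stalls before associating with thylakoids, so it looks stromal. With 12 hours of light after transfection, it reaches the thylakoids. Anyone assigning a compartment to an untested candidate should therefore run both light and dark wells.

You are asking only about import, and your full-length fusion visibly gets in. A pause after entry would not alter that answer, because a protein in the stroma and a protein at the thylakoids have both been imported.

I would do it this way.

1. Transfect the full-length and shortened constructs into separate aliquots of one protoplast preparation, using matched amounts of DNA.
2. Keep an untransfected aliquot to show the background fluorescence. SSU-GFP in another aliquot makes a useful positive control for import.
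3. Resuspend the cells in W5, wrap the plates, and leave them together overnight at your normal temperature.
4. Image intact cells with the same confocal settings for both constructs, and spectrally unmix GFP from chlorophyll.
5. Take optical sections through the chloroplasts, so that you can tell internal signal from cytoplasm wrapped around them. An envelope marker such as TIC20-mCherry helps to show the boundary.
6. Score the fluorescence as inside or outside the organelle. Close overlap with chlorophyll is not required for an inside score.
7. Confirm by immunoblot that the shortened fusion is made at its expected size, and repeat with independent protoplast preparations.

If the pattern you describe holds, report that the N-terminal region is required for chloroplast import, and keep the foil on.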